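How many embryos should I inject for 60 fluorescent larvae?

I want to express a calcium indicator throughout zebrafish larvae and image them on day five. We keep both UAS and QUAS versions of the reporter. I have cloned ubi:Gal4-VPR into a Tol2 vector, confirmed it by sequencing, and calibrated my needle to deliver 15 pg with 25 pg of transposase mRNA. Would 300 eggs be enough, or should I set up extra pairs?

Best answer: Switch to QF-VPR and use your QUAS fish. Expect your current mix to kill essentially every embryo by day five, so extra pairs won't help, and rare survivors probably express little driver. Although both proteins carry VPR, Gal4's DNA-binding domain is far more toxic under sustained, ubiquitous expression. Most embryos tolerate QF-VPR at that dose.

This ranking comes from one laboratory, so pilot 1, 3, 7.5 and 15 pg with transposase. Then divide 60 by the fraction of injected embryos that are healthy and fluorescent on day five, and add a margin.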